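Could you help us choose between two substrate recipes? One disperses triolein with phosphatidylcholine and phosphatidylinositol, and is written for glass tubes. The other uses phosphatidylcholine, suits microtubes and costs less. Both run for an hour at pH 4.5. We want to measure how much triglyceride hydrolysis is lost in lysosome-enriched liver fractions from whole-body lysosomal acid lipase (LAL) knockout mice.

People usually ask about interference from neutral lipases, but your acidic buffer limits that either way. The more telling difference is that one recipe simplifies the enzyme's surroundings further. Molecules that normally act on an assembly may respond weakly to a piece of it. A nanobody, for instance, can recognise two histones together yet ignore each alone, so testing them singly rejects the true target.

For LAL, the productive assembly is fat with negatively charged phospholipid at its surface. Phosphatidylcholine has no net charge, so it leaves LAL sluggish while other acid lipases keep working. Your knockouts could retain essentially all of the wild-type rate, suggesting that LAL hardly contributes.

Take the first recipe, using 300 µM triolein and 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar. Include tubes with 20 µM Lalistat 2, and count the activity that this inhibitor removes as LAL. Use the second recipe only when the other acid lipases are your subject.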